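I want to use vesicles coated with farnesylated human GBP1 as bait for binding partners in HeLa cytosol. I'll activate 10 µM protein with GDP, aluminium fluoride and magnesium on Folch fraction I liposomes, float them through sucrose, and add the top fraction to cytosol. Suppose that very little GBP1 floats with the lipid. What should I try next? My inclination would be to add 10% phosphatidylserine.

Adding charge assumes that the missing protein is waiting in solution for a more attractive surface. But a molecule that can shelter its hydrophobic tail by clustering with copies of itself has an alternative to any surface. Poor recovery may then mean that it has assembled very efficiently somewhere else.

Activated GBP1 can pack its farnesyl groups into free polymers, which would stay at the bottom of your gradient. You might discard good protein as inactive, or go fishing with nearly bare bait.

Those discs and stacks can be the main product with Folch, and neither 10% phosphatidylserine nor 10% PI(4,5)P2 rescues binding. What does support it is brain polar lipid extract, or Folch with 25% cholesterol. Nobody has established why, and labs don't all see the same preference, so compare both with your plain Folch.

Make each at 0.5 mg/ml with 0.5% rhodamine-PE, and use protein carrying Alexa Fluor 488 near its C-terminus. Look for a clear FRET increase on activation, then titrate protein to the plateau, roughly 10 µM for polar extract. Negatively stain a tenfold dilution, inspecting the gaps as well as the vesicle edges. Make your bait from a mixture that gives both the increase and a visible fringe.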